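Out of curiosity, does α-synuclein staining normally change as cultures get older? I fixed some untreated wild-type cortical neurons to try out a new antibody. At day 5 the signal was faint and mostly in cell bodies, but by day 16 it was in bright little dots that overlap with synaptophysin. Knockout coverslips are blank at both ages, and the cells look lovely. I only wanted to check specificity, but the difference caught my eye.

Yes, that's the normal developmental pattern. Young cortical neurons express relatively little α-synuclein, and much of it sits in the cell body and growing neurites. Over the second and third weeks, expression rises and the protein concentrates in presynaptic terminals, where it binds synaptic vesicles. That gives you bright dots overlapping with synaptophysin. It tends to arrive after synaptophysin, and levels vary between neuron types, so some terminals will remain negative.

With blank knockouts at both ages and the expected localisation, you have good evidence that the antibody is specific under these staining conditions. Keep a matched wild-type and knockout image pair as your validation record, and use cultures around day 14 to 21 whenever you need a positive control.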